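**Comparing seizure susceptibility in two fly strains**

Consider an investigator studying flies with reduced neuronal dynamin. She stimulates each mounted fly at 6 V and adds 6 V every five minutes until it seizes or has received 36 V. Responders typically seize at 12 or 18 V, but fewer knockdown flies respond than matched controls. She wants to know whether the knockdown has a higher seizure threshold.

These data cannot establish that. Weak trains can apparently prevent later seizures despite the rests, and some genotypes gain more protection than others. She should randomize fresh flies of both genotypes between the original series and one comprising 24, 30, and 36 V, then compare genotypes' seizing fractions within each using Fisher's exact test. Resistance under both supports lower baseline susceptibility. Resistance only after weak trains suggests stimulation history, and non-responders then cannot be assigned high thresholds. Because evidence for this protection is limited, each genotype needs its own check.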